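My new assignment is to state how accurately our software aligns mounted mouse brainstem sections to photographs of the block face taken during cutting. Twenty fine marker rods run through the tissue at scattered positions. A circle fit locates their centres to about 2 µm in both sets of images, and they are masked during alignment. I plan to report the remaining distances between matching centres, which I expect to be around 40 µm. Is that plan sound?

These distances are target registration error (TRE), and I want an absolute accuracy from them, so I should ask how good my reference points are.

The trouble comes when someone places them by judging anatomy. TRE then includes placement error, which dominates once registration is good enough. In accurately registered hindbrain sections simulated from a mouse atlas, an expert's error can be several times the algorithm's. The same may happen in real tissue, and a second round of marking cannot reveal a consistent bias. With such marks, I would label TRE as combined error and score both person and software on a stack with known transforms before claiming an accuracy.

My points, however, are rod centres fitted to about 2 µm. Even if the location errors in the two images lined up in the worst way, they would change a 40 µm distance by only about 4 µm. There is very little placement error to separate. The masking also means that the software cannot improve its score by fitting the rods themselves.

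So the ordinary procedure will do.

1. I'll fit the centres in each section and its block-face photograph, match them by rod, and convert the coordinates to micrometres.
2. I'll register each section with the rods masked.
3. I'll pass each section's centres through its estimated transform.
4. For every pair, I'll calculate TRE = √(Δx² + Δy²), where Δx and Δy are the remaining coordinate differences.
5. I'll inspect overlays wherever the distances are large, looking for misregistration or mismatched rods.
6. I'll report the mean, spread and maximum, along with the rod positions and the precision of the fit.

The plan is sound. I'll go ahead and quote TRE as the alignment accuracy at the rods, without building a simulation.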